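Methods that capture sequences favour some over others, so a faint signal needn't mean that little was there. I've been reading about single-cell assays that detect each RNA with several probes. One probe can supply nearly all of a gene's counts, possibly because the others bind or join badly. Genes with fewer working probes read low, and deeper sequencing preserves the imbalance. I take from this that effort can't compensate for a consistent preference.

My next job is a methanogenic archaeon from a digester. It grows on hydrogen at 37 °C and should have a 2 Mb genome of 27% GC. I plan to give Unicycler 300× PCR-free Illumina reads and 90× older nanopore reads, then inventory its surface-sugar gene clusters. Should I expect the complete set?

My inventory also rests on one method's preferences, since Unicycler lays out its graph from short reads before consulting long ones. Very AT-rich stretches could be my feeble probes. If so, I'd find too few clusters and describe a simpler cell surface than the organism has. The remedy must differ, though. A weak probe can be discarded, whereas I need the weakly represented regions back.

In bacteria with extreme GC content, short-read-first hybrids can miss whole clusters, probably through library bias. Results vary between labs, and hybrids can be nearly complete around 30% GC, so for an archaeon at 27% this is only a suspicion. To settle it, I'll assemble the long reads alone in Canu, polish with Pilon, and align the result to the hybrid at the nucleotide level. Bias should appear as extra regions with ordinary nanopore depth and scant Illumina depth. I'll annotate both, and call a cluster absent only when the long-read assembly and raw long reads agree.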